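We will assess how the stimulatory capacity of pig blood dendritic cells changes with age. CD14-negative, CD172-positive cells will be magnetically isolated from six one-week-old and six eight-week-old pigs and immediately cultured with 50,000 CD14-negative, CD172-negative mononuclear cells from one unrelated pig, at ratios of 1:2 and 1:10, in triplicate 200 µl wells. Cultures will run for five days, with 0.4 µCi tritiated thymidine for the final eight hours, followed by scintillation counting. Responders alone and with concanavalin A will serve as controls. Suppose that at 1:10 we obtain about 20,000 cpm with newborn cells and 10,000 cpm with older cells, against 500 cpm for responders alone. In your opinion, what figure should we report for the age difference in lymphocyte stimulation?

The straightforward figure is about twofold. Subtracting the responder background gives 19,500 cpm with newborn cells and 9,500 cpm with older cells, a ratio of 2.05. The corresponding stimulation indices are 40 and 20.

The stimulators are neither irradiated nor treated with mitomycin C, and there are no wells of dendritic cells alone, so any thymidine they incorporate will be credited to lymphocytes. To explain the age difference, though, the newborn preparation would have to contribute an extra 10,000 cpm itself. At 1:10 there are only 5,000 stimulators per well. Allowing very roughly one cpm per actively cycling cell in a pulse like this, they would need to have expanded and still be dividing vigorously on day five. Blood dendritic cells divide very little and tend to die over several days without added growth factors. A few precursors or contaminating lymphocytes would contribute little beside the alloreactive T cells expanding from 50,000 responders. The same responder donor also serves both age groups.

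The counts can therefore be read as lymphocyte proliferation. Report that cells from one-week-old pigs induced about twice as much allogeneic proliferation as cells from eight-week-old pigs at 1:10. Average the triplicates for each animal, calculate the confidence interval with six pigs per group, and present the 1:2 results separately, since the response may approach a plateau there. The twofold figure stands without any correction for dendritic cell division.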